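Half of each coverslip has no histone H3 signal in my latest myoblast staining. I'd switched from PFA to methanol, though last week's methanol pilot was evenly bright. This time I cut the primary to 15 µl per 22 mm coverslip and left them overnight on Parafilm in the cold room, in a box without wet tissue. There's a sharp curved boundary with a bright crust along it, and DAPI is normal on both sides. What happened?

Your primary almost certainly dried out overnight. The bright crust is antibody concentrated at the edge of a shrinking drop, and normal DAPI shows that the cells are still there. A trapped bubble or incomplete spreading could also leave a curved blank patch, but the crust favours evaporation. Your pilot makes methanol an unlikely culprit.

- Use 50 to 100 µl per coverslip at the same dilution.
- Incubate in a sealed, level box with wet tissue, away from the cold room fan.
- Lower each coverslip from one edge and check for bubbles.
- Float it off with PBS afterwards to avoid tearing cells.

If antibody is scarce, 30 µl for an hour at room temperature in a humid box usually works. Stain fresh coverslips for quantification, since even the bright halves saw an uncontrolled concentration.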